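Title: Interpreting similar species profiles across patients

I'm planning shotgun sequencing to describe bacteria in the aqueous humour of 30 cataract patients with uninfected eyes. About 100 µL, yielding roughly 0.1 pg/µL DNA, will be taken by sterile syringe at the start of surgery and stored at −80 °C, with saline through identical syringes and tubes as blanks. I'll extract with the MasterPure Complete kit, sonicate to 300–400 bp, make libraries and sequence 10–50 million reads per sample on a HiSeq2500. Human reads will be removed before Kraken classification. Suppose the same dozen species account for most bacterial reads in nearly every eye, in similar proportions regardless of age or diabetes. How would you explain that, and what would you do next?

Start with the amount of material. At 0.1 pg/µL, 100 µL gives about 10 pg of DNA, less than two human cells contain. Much of that will probably be human, and aqueous humour from an uninfected eye should hold few or no bacteria. Extraction and library reagents carry their own traces of bacterial DNA, which can easily outweigh such a tiny input. Deeper sequencing only reads that background more thoroughly.

Every sample receives the same reagents in the same volumes, so contamination predicts the same species in similar proportions, regardless of age or diabetes. Real communities usually vary considerably between people. Finding Ralstonia, Bradyrhizobium, Sphingomonas or Cutibacterium would strengthen the suspicion.

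Your saline blanks can test this, provided they go through the whole extraction, library preparation and sequencing alongside the samples. Sequence them even if their DNA is unmeasurable. Add extraction-only and library-only blanks to each batch, process some split samples with a different kit, and include a known spike-in to compare absolute amounts. Contaminants should appear in the blanks, change with the reagents and take a larger share of reads as input falls. Pursue only species that clearly exceed the blanks, confirming them by targeted qPCR and comparing them with conjunctival swabs to check for carry-in on the needle.

The shared dozen species are most likely reagent contamination, and you should not report them as an intraocular community unless they pass those controls.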